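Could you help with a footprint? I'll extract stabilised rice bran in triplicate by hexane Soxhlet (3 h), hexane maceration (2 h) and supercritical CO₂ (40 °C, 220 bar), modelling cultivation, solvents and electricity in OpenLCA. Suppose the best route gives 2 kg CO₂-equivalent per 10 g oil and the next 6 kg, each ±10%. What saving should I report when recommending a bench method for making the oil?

If I imagine this recommendation proving wrong despite tight triplicates, I look first at what all three repeats would share, which is the electricity inventory. Kilograms of CO₂-equivalent for 10 g of oil suggest that heaters, pumps and chillers dominate. Using rated power for a heater that cycles, or omitting solvent evaporation, would give a reproducible error. To erase the lead, though, I would need to undercount the winner threefold relative to the runner-up. That seems unlikely with consistent boundaries and realistic consumption figures. A smaller error could shift the saving, so I would record whether electricity was metered or estimated. An error in the shared grid factor would largely cancel in the percentage.

I also wonder whether mass of oil is a fair denominator, since these routes can recover different amounts of oryzanol and tocopherols. The runner-up's oil would have to be three times richer to draw level per unit of bioactive. That might matter if a particular compound were the product, but the aim here is to make oil, so oil mass is the appropriate basis. Likewise, industrial heat and solvent recovery could reorder the routes, but that has no bearing on choosing a bench method.

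That leaves the arithmetic. The difference is 6 minus 2, or 4 kg, which is two-thirds of the runner-up's footprint. If the uncertainties are independent, 0.6 and 0.2 kg combine to about 0.6 kg. Taking the opposite ends of both ranges gives 3.2 to 4.8 kg, or 59 to 73%.

I would recommend the best route and report a saving of about 4.0 ± 0.6 kg CO₂-equivalent per 10 g of oil, or roughly 67% (±5 percentage points) against the next best, stating that it applies to your bench equipment, batch sizes and electricity mix.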